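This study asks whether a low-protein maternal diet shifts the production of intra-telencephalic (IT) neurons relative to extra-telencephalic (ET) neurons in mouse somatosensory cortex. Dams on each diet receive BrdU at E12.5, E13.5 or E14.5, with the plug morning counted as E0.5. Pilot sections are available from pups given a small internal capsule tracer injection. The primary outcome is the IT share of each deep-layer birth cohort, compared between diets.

**Classification.** IT identity will require callosal labeling. Small capsule injections mainly capture E13.5-born neurons and miss the non-callosal E12.5 cohort. Counting untraced pilot cells as IT could therefore reverse the apparent birth order and make any dietary effect on that cohort look like an IT effect.

**Tracing.** At P5, before transient axons are largely pruned, we will saturate the corpus callosum with 0.5% fluorescent cholera toxin B, using about 460 nl at each of two sites. Pilots on both diets must show confinement to the tract after two hours.

**Outcome.** In the opposite hemisphere at P10, the IT fraction will equal traced BrdU-positive excitatory neurons divided by all BrdU-positive excitatory neurons, per layer and birth date. Litters will be the unit of comparison.

**Quality control.** We will exclude poorly filled brains, expecting labeling in most upper-layer neurons. A subset will receive a second color subcortically, which should barely overlap. Double-negative neurons will be reported separately and tested for TLE4.

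**Limits.** Deep-layer labeling may be incomplete, and diet could alter axon growth, so we will cross-check both groups with CTIP2 staining.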